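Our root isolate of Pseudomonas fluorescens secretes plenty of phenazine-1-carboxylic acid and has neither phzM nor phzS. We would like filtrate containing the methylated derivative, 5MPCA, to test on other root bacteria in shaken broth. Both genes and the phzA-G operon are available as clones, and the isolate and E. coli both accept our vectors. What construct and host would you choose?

Getting DNA into the isolate is no obstacle, since it takes your vectors. Be careful, though, about simply adding phzM and letting the pathway end there. A pathway cut short doesn't necessarily deliver its last intermediate, whose formation or persistence may depend on the missing component or on the host.

P. aeruginosa with phzS disrupted has much the same arrangement, and can release very little 5MPCA. Perhaps part of PhzS is needed, or perhaps Pseudomonas converts the compound, but neither is established. Either could affect your isolate, leaving you crediting 5MPCA with inhibition caused by its precursor. That is a suspicion, and even the P. aeruginosa findings vary by lab, so check any candidate by LC-MS at m/z 239.0815.

My choice is E. coli K-12 with phzA-G, phzM and phzS frameshifted at nucleotide 998. Shake it overnight in LB at 30 °C, retaining selection if your targets tolerate the antibiotic, and filter the supernatant. Prepare empty-vector and precursor-only filtrates alongside. Supplement all three with 5 mM dithiothreitol right before use to enhance activity, after titrating it alone on each target.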